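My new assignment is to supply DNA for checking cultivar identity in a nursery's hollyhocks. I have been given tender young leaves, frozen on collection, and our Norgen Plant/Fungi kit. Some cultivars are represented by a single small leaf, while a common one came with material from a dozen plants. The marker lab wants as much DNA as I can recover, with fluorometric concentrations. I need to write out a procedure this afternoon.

I should try lysis at about 25°C first, using the plentiful cultivar before touching the rare ones. My instinct with tiny samples is to heat them thoroughly, yet with this CTAB kit the prescribed 65°C can sacrifice a third or more of the DNA from young eudicot crop leaves. One unverified explanation is that warm buffer draws out mucilage, which spoils binding to silica. Hollyhock is rich in mucilage, but I have no evidence for this species, so I need my own check.

I will finely grind leaves from ten plants separately and weigh two frozen 50 mg portions from each. Both get 500 µL Lysis Buffer L, 1 µL RNase A and a 20-second vortex. One spends ten minutes at 25°C and its partner ten minutes at 65°C, with identical handling afterward. The bench must not be cold, or CTAB may precipitate.

I will calculate exp(mean(ln(unheated yield / heated yield))) and apply a Wilcoxon signed-rank test. If the unheated preps give more DNA, with good A260/A230 and intact gel bands, the rare cultivars go unheated too.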